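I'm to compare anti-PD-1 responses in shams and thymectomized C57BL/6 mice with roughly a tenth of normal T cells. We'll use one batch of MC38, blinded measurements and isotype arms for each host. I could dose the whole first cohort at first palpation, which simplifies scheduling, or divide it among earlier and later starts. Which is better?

Tumors might grow faster in depleted mice regardless of treatment, but each host's isotype arm accounts for that. What bothers me is staking everything on the gentlest challenge. A reserve can shrink enormously without affecting the result, provided that little is drawn from it.

A just-palpable tumor may ask so little of the T-cell pool that both hosts respond. With anti-PD-1 alone, I could end up calling severe lymphopenia harmless.

I'll divide the cohort, then, and treat it as a pilot, with both hosts at each size and one start at 100–200 mm³. Whether normal mice respond there varies by laboratory, so I must see for myself. If a size distinguishes the hosts, I'll use it. If none does, I'll test 12 Gy locally plus 4 mg/kg cisplatin at 100–150 mm³, with 10 mg/kg antibody or isotype two, five and eight days later, looking for a benefit in shams that the depleted mice lack.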